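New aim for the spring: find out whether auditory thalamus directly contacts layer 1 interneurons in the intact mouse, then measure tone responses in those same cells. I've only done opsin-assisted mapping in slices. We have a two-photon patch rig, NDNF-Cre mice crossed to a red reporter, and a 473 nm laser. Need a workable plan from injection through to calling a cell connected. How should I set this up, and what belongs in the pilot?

I'd patch red cells under two-photon guidance, record tones first, and test connectivity last, because TTX ends sensory responses.

Inject 50 to 100 nl of AAV-hSyn-ChR2-EYFP into the medial geniculate (roughly 3.2 mm posterior, 2.0 lateral, 3.0 deep), including its dorsal and medial divisions. Avoid AAV1, which can cross synapses, and wait four to six weeks.

Start with 2 ms pulses at about 20 mW, shuttering the detectors. Call short-latency, low-jitter responses putative, and those surviving 1 mM surface TTX connected. Strongly lit terminals can release without spikes in vivo, so reserve 4-AP for failure despite good light and expression. Expect one such test per mouse. If pre-drug latencies separate direct from indirect responses across roughly 15 cells, classify the rest by latency.

Pilot four to six mice for injection spread, layer 1 axons, drug penetration (no spikes to current steps), whether this pathway's responses survive TTX, and hearing, since C57BL/6 mice lose high frequencies early. Include an opsin-free control, and confirm the connection in slices first.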